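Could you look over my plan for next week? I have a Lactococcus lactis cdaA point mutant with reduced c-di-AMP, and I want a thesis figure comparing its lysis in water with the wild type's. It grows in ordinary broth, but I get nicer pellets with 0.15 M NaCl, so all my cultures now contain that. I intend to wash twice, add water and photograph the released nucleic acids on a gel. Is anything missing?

The 0.15 M NaCl is what catches my eye. Growth with that much salt can protect the mutant even after two washes, probably by altering turgor, so your figure could hide its fragility. Glucose-M17 and heart infusion can do likewise.

Keep your starters in glucose-M17, standing at 30°C. Then pass both strains 1:100 into broth containing only 13.3 g each of glucose and yeast extract and 10 mL of 0.1 M K2HPO4 per liter. Reserve salt for separate mutant rescue cultures spanning 0.05 to 0.2 M.

When OD600 reaches about 0.5, pellet 1.5 mL. Use 0.1 M potassium phosphate, pH 6.5, with 10 mM MgSO4 for your first wash, and dilute it tenfold for the second. Resuspend in 100 µL water, spin within a minute (17,000 × g, 3 minutes), and load 20 µL of supernatant.

Your unsalted mutant should give the strongest DNA and rRNA bands. Few alleles have been examined, and only qualitatively, so compare media once before making the figure.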